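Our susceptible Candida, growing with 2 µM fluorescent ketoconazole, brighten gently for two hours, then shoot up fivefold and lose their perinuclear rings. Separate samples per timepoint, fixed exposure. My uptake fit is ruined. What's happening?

Most likely the probe is acting as an antifungal and the cells are becoming leaky. Two hours is a plausible time for growing cells to run down their ergosterol and develop damaged membranes. Probe then floods in and stains membranes throughout the cell, swamping the perinuclear rings, which are endoplasmic reticulum, where the target Erg11 sits. The late points would then be measuring drug damage, even if the cells are still viable.

First check the raw late images for saturated pixels, because a fivefold rise at fixed exposure could hide intact rings. Retake them at a shorter exposure if necessary. Then repeat with samples every 20 to 30 minutes, adding propidium iodide, or another impermeant dye that avoids your probe's spectrum, with heat-killed cells as a positive control. If the bright, ringless cells take up the dye, you have your answer. Negative cells could still have milder membrane changes, so follow growth alongside a DMSO control too.

If the cells exclude the dye and grow normally, my next suspect would be falling efflux as glucose runs out, particularly in a dense culture. Starting at OD 0.1 or adding fresh glucose should prevent that jump. Cells left waiting in buffer or under a coverslip can also lose efflux, so image every sample equally promptly.

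For the next uptake curve, use 0.2 to 0.5 µM if the signal allows, and sample closely over the first hour. A jump that comes later or disappears at the lower dose supports drug action. If you can get a less potent enantiomer of the probe, run it alongside. It should level off if antifungal activity drives the jump, and is the better choice for localisation beyond two hours. It is also worth measuring the MIC of the conjugate itself, since the tag can change potency considerably. Plot individual cells, because a growing minority of very bright ones can drag the mean up.

Your current data are probably still useful. Fit only the early period while the rings are intact, state that cutoff, and show the later rise separately. If the early points haven't begun to level off, report an initial rate without extrapolating a plateau.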